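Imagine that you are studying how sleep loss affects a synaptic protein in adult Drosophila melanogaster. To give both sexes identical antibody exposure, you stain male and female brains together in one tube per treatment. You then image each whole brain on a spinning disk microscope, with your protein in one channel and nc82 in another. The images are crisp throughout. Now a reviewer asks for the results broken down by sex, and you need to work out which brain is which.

You may remember that the DA1 glomerulus is bigger in males. It is, but sorting on glomeruli can leave you only about 85% right, and those mistakes blur the comparison your reviewer wants. Look first in the protocerebrum, where an informed eye can get essentially every good specimen right.

Why there? The male-enlarged regions total less than a twentieth of the neuropil, yet they are about 40% bigger in males, a gap of roughly six standard deviations if both sexes vary similarly. Put a boundary halfway, and a brain must stray three standard deviations to fool you. Fewer than one in a hundred will. These regions ignore traditional compartment borders, which is why finding them took registration. Once you know where they are, raw nc82 slices will do.

So get separate brains of known sex and compare them at equal depths. Find the mushroom body peduncle. The ring around it is fuller in males. Move above the central complex, and you will see that the arch is thicker. Follow the arch sideways to the ring, and you reach the enlarged lateral junction. Then check for enlargement at the dorsal midline, around the pars intercerebralis. Only now should you consult DA1 and the medial gamma lobe tips. Spend little effort on the less reliable female-enlarged regions.

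Next, test yourself blind on new known brains, because the visual evidence comes from a single laboratory. If errors keep appearing, check your landmarks, dorsal damage and staining. Primary and secondary antibodies each need two to three days at 4°C.

Would you prefer a computer to decide? Warp about 40 brains per sex nonrigidly onto an average of both sexes. Compare local volumes, the Jacobian determinants, with voxelwise t tests, using permutations to hold brain-wide error at 0.05. Classify by total volume in the male-enlarged mask, and validate independently. Either way, you are reading sexual differentiation, so a transformer mutant female will look male.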